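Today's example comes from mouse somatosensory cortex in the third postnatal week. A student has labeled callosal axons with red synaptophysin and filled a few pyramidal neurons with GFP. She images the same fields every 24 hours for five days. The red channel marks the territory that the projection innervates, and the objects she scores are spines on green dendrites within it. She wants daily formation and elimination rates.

Before comparing days, ask whether the object could have gone somewhere else. Developing presynaptic puncta, large ones included, can slide along axons, split and merge within minutes. A displaced punctum then looks like one elimination and one formation. For those objects, we use daily stacks for net density and rapid movies for individual behavior.

This student, however, is scoring spines. A spine may change shape, but its base stays at essentially the same place on its dendrite. The red puncta never enter her counts. She can go ahead with ordinary daily matching.

First, she finds each field from its blood vessels and aligns the dendritic segments by their branch points. She keeps only stretches clearly visible in both sessions, since a dim image can hide thin spines.

Second, she fixes her criteria for a spine and applies them throughout, inspecting the individual optical sections. Protrusions pointing straight above or below the shaft are poorly resolved, so she excludes them consistently.

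Third, she compares consecutive days. A spine at the same position on the shaft in both images is persistent. One present only in the later image is formed, and one present only in the earlier image is eliminated.

Fourth, she calculates daily formation as 100 × spines formed/spines present on the earlier day. Daily elimination is 100 × spines eliminated divided by that same starting count. She also reports spines per micrometer of dendrite.

Finally, she plots each segment and summarizes by mouse, because segments from one animal are not independent. She states the 24-hour interval, since spines that come and go between sessions will be missed. She also describes the result as spine turnover, because shape alone does not establish a functioning synapse.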